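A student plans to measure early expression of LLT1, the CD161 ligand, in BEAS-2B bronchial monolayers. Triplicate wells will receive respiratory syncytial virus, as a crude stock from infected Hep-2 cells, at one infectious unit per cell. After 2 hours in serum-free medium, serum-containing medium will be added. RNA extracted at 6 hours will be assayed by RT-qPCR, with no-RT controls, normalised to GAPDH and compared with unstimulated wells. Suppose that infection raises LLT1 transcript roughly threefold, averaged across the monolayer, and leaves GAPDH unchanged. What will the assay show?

The detail that stands out is the crude stock. Along with virus, it contains Hep-2 debris and cytokines that the unstimulated wells never receive. Inflammatory signals can induce LLT1, so could this material account for the response?

To do so, it would have to remain active after dilution. As a rough estimate, a well of 200,000 cells needs 20 µL of a stock containing ten million infectious units per mL. In 0.5–1 mL of medium, that is a 25- to 50-fold dilution, taking a cytokine at 1 ng/mL down to a few tens of pg/mL. This is well below the doses normally used to stimulate these cells, although a low-titre stock would carry over more. More decisively, we are given that infection itself raises the transcript threefold. Carryover might add somewhat to that rise, but it would not be creating the appearance of a response where none exists.

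The measurement is well suited to a change of this size. At one infectious unit per cell, roughly 63% of cells are expected to be infected, but the threefold figure is already an average across the monolayer, which is what extracted RNA reports. GAPDH is unchanged, so normalisation preserves the ratio, and the no-RT controls will reveal any signal from genomic DNA.

The assay should therefore show roughly threefold more LLT1 transcript in infected wells than in unstimulated wells at 6 hours. With efficient amplification, LLT1 will cross threshold about 1.6 cycles earlier while the GAPDH Ct stays the same, giving a ΔΔCt of about −1.6. Technical scatter is typically a few tenths of a cycle, so triplicate wells should resolve this shift clearly. The no-RT controls should be negative or amplify much later.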